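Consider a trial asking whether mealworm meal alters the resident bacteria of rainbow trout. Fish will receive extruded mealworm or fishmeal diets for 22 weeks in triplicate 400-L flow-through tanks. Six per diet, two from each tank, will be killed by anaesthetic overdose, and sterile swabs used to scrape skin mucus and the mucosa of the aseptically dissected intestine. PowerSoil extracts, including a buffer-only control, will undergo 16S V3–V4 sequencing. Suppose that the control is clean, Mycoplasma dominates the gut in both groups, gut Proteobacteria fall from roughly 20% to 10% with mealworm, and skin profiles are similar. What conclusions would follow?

Let's first ask whose DNA is on the swabs. The clean buffer control makes reagent contamination unlikely, but it says nothing about feed or water, and bacterial DNA can survive extrusion. Could fishmeal simply deliver more proteobacterial DNA? To take us from 10% to 20%, that extra DNA would have to supply roughly one read in nine. That would be quite plausible in digesta, but we are sampling the mucosa, and both groups are dominated by Mycoplasma, a characteristic host-associated inhabitant of trout intestine. This suggests that we have mainly captured residents. Both groups also share a flow-through water supply, and their similar skin profiles argue against a large difference in water exposure. Carryover is therefore the less likely explanation, provided gut contents were kept off the swabs. Sequencing retained feed would check whether the particular declining taxa came from it.

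Next, we should remember that these percentages share a fixed total. If Proteobacteria stayed constant while everything else grew a little over twofold, we would see the same fall. Such a change in Mycoplasma load is plausible, so we would need quantitative PCR to claim fewer Proteobacteria. Either way, the community's composition has changed.

Assuming the difference holds across the three tanks per diet, we can conclude that 22 weeks of mealworm feeding modestly shifts the gut mucosal community, roughly halving the relative abundance of Proteobacteria while leaving Mycoplasma dominant. We detect no corresponding change on the skin, although subtle effects could be missed. The result supports a limited, gut-localised dietary effect on resident bacteria, and does not by itself tell us whether the fish are healthier.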